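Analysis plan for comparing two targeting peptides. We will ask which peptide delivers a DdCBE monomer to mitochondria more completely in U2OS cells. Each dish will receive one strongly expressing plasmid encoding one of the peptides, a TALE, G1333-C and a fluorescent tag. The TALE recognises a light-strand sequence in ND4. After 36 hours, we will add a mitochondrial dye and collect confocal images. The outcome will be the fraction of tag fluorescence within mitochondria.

We considered whether expression should be reduced. That matters when a complete editor is used to install a mutation. In mouse 3T3 cells, strong expression of both monomers causes edits throughout the mitochondrial genome, and lowering it with a ribozyme or T2A linkage brings them near background. The placement of the halves also affects editing of a central cytosine.

Each dish here contains G1333-C without G1333-N. A single half cannot deaminate DNA, so it will make neither intended nor stray edits. Our outcome is protein location, for which a clear fluorescent signal is useful. Swapping halves or sequencing mitochondrial genomes would add nothing to this comparison.

We will acquire unsaturated images with identical settings, subtract background estimated from untransfected cells, and draw mitochondrial masks from the dye channel. For each cell, we will divide tag fluorescence inside the mask by total tag fluorescence. Scoring will be blind to peptide, with independent transfections as replicates. We will transfect under our standard strong-expression conditions and select the peptide giving the higher mitochondrial fraction.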